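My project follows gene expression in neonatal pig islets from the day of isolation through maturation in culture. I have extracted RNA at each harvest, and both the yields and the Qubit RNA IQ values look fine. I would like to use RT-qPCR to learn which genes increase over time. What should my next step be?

Severely degraded RNA can earn a respectable IQ value and still amplify late or not at all. Your next step is therefore electrophoresis, to obtain each sample's RNA integrity number (RIN). Treat day 0 and day 1 material as degraded until it passes, and expect values of about 2 to 3. Seek matching integrity across harvests, ideally 7 upward, and reject values below 5, starting around day 3 if necessary. This warning rests on little data, but use IQ alone only after confirming that it flags your own low-RIN, late-amplifying samples.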